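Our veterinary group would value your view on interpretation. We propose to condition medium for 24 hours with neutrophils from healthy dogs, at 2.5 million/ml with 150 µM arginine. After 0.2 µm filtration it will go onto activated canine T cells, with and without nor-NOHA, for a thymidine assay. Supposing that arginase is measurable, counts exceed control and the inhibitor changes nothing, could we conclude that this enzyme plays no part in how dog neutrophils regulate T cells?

Most people would ask whether transferred cells were contributing counts, but your filter removes them. I am more concerned that you would be dismissing a cumulative process after looking only near its start. Blocking an enzyme makes little difference while its substrate is still plentiful, and during that period a faster influence can dominate the readout. In your design, arginine may simply not have run short yet. You could discard a real suppressive pathway and describe these cells as purely stimulatory.

In people, the sign of the effect depends on conditioning time. Neutrophils shed a small factor that stimulates activated T cells within minutes of entering culture. At 24 hours their medium strongly enhances division, and inhibiting its considerable arginase activity has no effect. Yet by 48 to 72 hours that same enzyme makes the medium suppressive. Whether dogs do likewise is an open question, so your result would apply to the one-day supernatant alone.

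Add harvests at 30 minutes, 48 hours and 72 hours. Put 1 mM nor-NOHA into the inhibited arm when the neutrophils are plated, since adding it afterwards cannot restore lost arginine. Run inhibitor-only and arginine-free controls, and measure arginine at harvest and after T cell culture. If canine arginase matters, a gap between the arms should open as arginine falls, and 500 to 1,000 µM added arginine should rescue the suppressed cultures.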